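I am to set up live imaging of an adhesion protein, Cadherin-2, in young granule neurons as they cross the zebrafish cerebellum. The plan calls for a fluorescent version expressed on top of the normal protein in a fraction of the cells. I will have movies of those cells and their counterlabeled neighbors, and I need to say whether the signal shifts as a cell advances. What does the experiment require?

The cells easiest to film carry the most construct, and a cadherin construct can change how they move. A high level of Cadherin-2 with an ectodomain deletion and its tail intact keeps granule cells from joining chains. I can't assume the full-length fusion is safe either, since it is said to arrest them, albeit on sparse evidence.

I'll therefore take out EC2 through EC4 and exchange the tail for mCherry. Bright cells migrate with that version, and it isn't known whether one alteration would do. A heat shock near the start of migration is a workable way to turn it on.

My first movies will compare bright cells with adjacent non-expressers for departure, chain formation and heading, with the tail-bearing dominant negative as my disrupted control. An elongated, fast cell could still be wandering alone.

I'll also confirm that the reporter co-precipitates and colocalizes with differently tagged full-length protein, and counterstain membranes to pick out surface clusters. That won't prove a native distribution. If the bright cells keep company with their neighbors, I'll measure the shifts and describe them as reporter movements.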